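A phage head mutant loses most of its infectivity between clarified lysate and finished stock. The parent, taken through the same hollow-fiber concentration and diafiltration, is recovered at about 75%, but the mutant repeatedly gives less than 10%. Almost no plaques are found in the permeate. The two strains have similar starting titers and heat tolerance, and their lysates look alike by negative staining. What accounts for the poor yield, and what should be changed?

The likeliest explanation is that the mutant head breaks under pumped flow and pressure, a weakness that heat tests and staining can miss. T4 lacking both the vertex protein gp24 (bypass strains) and the decoration protein Hoc can lose infectivity in hollow fibers even at low pressure, though the mechanism is uncertain. Salt or magnesium loss during diafiltration comes next, followed by foaming, aggregation or sticking to the fibers. The clean permeate argues against leakage.

To separate these, dialyze one aliquot of lysate into the final buffer, and recirculate another with the permeate returned to the feed. Run the parent alongside, measuring PFU and DNase-resistant genomes.

Loss on dialysis implicates the buffer, so keep at least 100 mM NaCl and 10 mM magnesium, omit chelators and exchange gradually. Loss on recirculation implicates the equipment. If a buffer flush with the permeate closed recovers infectious phage, they were deposited on the membrane, so reduce flux, concentrate less and pool that flush with the product. Otherwise, lower the pump speed, shorten the run and submerge the return line. Repeat the negative staining on the finished stock, where empty heads would support rupture and clumps would indicate aggregation.

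For the next batch, avoid pumping: use gravity size exclusion on Sepharose 4B in the supplemented buffer, collecting the void peak. If that is too dilute, use filtered lysate directly or trial PEG precipitation on an aliquot, avoiding cesium chloride and its osmotic stress. Return this mutant to hollow fiber only if gentler pilots recover enough total PFU (titer times volume) at each stage.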